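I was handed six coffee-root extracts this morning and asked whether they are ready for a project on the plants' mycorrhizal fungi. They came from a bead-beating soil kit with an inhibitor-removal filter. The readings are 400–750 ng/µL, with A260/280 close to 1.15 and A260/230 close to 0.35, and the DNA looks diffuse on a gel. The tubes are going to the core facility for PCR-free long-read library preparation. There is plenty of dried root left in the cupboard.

I remember that ratios like these can lead people to throw away good material. That happens when the job is endpoint PCR of a short, multicopy target. The extract is diluted tens of times, the remaining ultraviolet-absorbing compounds may leave Taq unaffected, and a trace of template is enough. For that job I would run a trial reaction before rejecting anything.

These tubes are for PCR-free long-read libraries, however. The facility needs a substantial amount of clean, long DNA, so I cannot dilute the contaminants away or rely on amplification to make up the quantity. A 300 bp band would not show that the extracts meet those needs. The ordinary purity criteria apply, and these preps fail them.

I will re-extract from the spare roots, adding predigestion with proteinase K and β-mercaptoethanol and allowing two to three hours. I will also ask the facility about gentler lysis, since bead beating shears DNA. Then I will measure concentration by fluorescence, check fragment length, and submit only preps that meet its specifications, typically A260/280 around 1.8 and A260/230 around 2.0.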